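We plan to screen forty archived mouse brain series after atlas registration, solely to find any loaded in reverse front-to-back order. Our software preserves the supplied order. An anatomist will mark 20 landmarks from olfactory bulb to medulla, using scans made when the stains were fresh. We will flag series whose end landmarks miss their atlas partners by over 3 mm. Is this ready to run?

Fading is what most people would fear in an archive, but your scans predate it.

Your distances do blend human and software error, and attributing a blend to one source makes that source look too big. An expert can miss by a couple of hundred micrometres, several times the error of a good algorithm. If you wanted to quote the software's accuracy, you would need to test both on a simulated stack with a known mapping.

Her error will be present here too, but it would have to move a series across your threshold to matter. Reversal puts the ends of a mouse brain many millimetres out of place. A few hundred micrometres can neither imitate that nor conceal it, so the same series will be identified as reversed. Go ahead with one round of marking, and inspect the order of those flagged.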